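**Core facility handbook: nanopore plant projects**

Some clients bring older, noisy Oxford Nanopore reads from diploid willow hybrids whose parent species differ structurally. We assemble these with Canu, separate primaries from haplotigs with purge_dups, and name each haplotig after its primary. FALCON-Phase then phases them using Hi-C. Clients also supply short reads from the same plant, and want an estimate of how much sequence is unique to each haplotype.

An estimate taken straight from default output can understate divergence, because FALCON-Phase discards haplotig sequence beyond the outermost alignments, whichever instrument produced it.

1. Compare minced and input lengths, counting unplaced haplotigs separately. Evidence on typical losses is thin, so measure yours.
2. Unless little disappears, rewrite placement to span zero through each haplotig's full length at its aligned location, then rerun. This preserves unique ends.
3. Check short-read k-mers against the pooled phases. Completeness should stay near its pre-phasing value if sequence survived.
4. Measure differences between unzip-style haplotigs and phased primaries, as pseudohaplotypes contain copied primary sequence.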